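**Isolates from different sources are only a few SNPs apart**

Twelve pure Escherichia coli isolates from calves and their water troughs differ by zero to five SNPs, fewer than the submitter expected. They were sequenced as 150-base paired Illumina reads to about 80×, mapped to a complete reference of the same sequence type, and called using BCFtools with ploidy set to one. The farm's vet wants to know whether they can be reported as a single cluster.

**Diagnosis:** Distances can be falsely small when nanopore reads are called with Clair3's `--haploid_precise`, which may discard true SNPs after labelling them heterozygous. That situation calls for candidates from a second caller, because recounting cannot reach sites dropped in every carrier and admitting all heterozygous calls adds too many errors.

These are Illumina reads called with a haploid BCFtools model. They never passed through that discarding step, so there is nothing of that kind to rescue. Follow the standard short-read checks.

**Procedure:**

1. Confirm sample identities, read quality and the absence of contamination. Make sure that no read files were submitted twice.
2. Check that each isolate covers most of the reference. One poor sample can shrink the shared alignment and reduce every distance.
3. Apply ordinary Illumina filters, such as variant quality of at least 30, allele frequency of at least 0.9 and depth of at least ten reads, with support on both strands.
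4. Build a reference-length consensus for each isolate. Write N at ambiguous or poorly covered positions.
5. Mask repeats in which short reads cannot be placed uniquely. Long reads can justify keeping such regions, but these reads cannot span them.
6. Run Gubbins on the whole-genome alignment if recombination is a concern, and check how much it removes.
7. Recalculate pairwise distances and build the tree. Inspect the read alignments at the few positions separating the isolates.
8. Compare the distances with your laboratory's cluster criteria, taking sampling dates into account.

**What to report:** If the distances survive these checks, report one closely related cluster, consistent with recent spread or a common source. State the reference, filters and fraction of the genome compared, and note that masked regions were not assessed. The distances alone cannot show whether the calves contaminated the troughs or acquired the strain from them.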